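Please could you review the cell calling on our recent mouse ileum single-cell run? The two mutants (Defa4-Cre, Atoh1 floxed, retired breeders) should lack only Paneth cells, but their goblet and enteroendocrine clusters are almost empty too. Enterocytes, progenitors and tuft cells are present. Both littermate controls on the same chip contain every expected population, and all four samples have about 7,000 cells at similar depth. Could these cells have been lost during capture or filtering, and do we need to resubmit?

I wouldn't resubmit yet, because those cells were probably missing from the tissue. With age, this cross can lose secretory cells broadly in the small intestine while the colon is spared. I haven't seen the matrices, but capture or filtering is unlikely to remove two lineages from only the mutants at matched depth.

Goblet, enteroendocrine and Paneth cells all need Atoh1, whereas small intestinal tuft cells can form without it, so your pattern fits. Rare recombination in stem cells may build up mutant crypts, though the mechanism and timing are uncertain.

I'd check in this order:

1. Look for Muc2, Tff3, Chga and Chgb in discarded barcodes, using EmptyDrops on the raw matrices and relaxed mitochondrial and doublet filters. A distinct recovered population would mean you only need reanalysis. Much lower Muc2 and Tff3 in the mutants' ambient RNA supports real absence.
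2. Stain ileum from these or age-matched mutants with Alcian blue/PAS and for chromogranin A, using their colon as a positive control. This is the deciding test, since it bypasses dissociation.
3. Test villus epithelium for the recombined allele, with ear DNA to check for germline deletion.

Resubmit with gentler dissociation only if sections show normal numbers and reanalysis recovers nothing. If the cells are absent, interpret this run as broad secretory cell loss. A Paneth-only comparison needs younger mice, around eight to ten weeks, checked by histology first.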